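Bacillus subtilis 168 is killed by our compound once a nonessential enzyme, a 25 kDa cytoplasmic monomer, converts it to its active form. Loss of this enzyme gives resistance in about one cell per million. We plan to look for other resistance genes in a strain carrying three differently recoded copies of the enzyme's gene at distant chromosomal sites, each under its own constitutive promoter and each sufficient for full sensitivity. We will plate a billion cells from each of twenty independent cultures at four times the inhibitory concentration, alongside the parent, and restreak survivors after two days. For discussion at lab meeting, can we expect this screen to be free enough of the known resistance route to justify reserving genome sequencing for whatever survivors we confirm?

Twenty cultures of a billion cells put twenty billion cells under selection. The parent should yield about a thousand resistant colonies per billion through loss of the enzyme. In the new strain, three independent losses at one in a million each give a frequency near one in 10^18, or roughly two chances in a hundred million across the screen. Even if every cell mutated a hundred times faster, only about 0.02 triple mutants would be expected.

That arithmetic fails if one event can disable all three copies. Gene conversion could spread a mutation between identical genes, but different recoding removes the long stretches of identity it needs. A deletion spanning distant sites would also remove essential genes. Separate constitutive promoters leave no shared promoter to lose, and a defective monomer has no partner subunits to poison.

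Losses might instead accumulate in stages if each gave some advantage. However, each copy confers full sensitivity, so cells with one or two remaining copies should die on the plates like the parent. Growth before plating is drug-free and offers no resistance-driven enrichment of these intermediates. Because the enzyme is cytoplasmic, there is also no shared export step whose failure would remove its activity. A mutation affecting the supply of any cofactor could block all copies, but it would identify a different resistance gene, which is a legitimate result.

Some cells may survive without a mutation, as spores or persisters, or because a dense inoculum reduces local exposure. Their descendants remain sensitive and should fail when restreaked on the compound, so they would not reach sequencing. Independent cultures also prevent one early mutant from dominating the entire collection.

The screen can be expected, with high confidence, to be effectively free of resistance caused by loss of the known gene. It may yield few survivors if other routes are rare, but confirmed ones would merit genome sequencing, and the work should go ahead as planned.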